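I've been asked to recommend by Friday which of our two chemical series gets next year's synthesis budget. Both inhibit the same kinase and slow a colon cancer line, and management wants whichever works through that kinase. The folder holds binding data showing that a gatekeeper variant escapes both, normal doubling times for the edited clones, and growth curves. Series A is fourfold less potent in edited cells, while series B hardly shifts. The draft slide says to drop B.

Dropping B assumes that the edit changed only drug binding, but I have no measurement of catalysis. These clones could double normally with half the kinase activity if a paralog were covering. If B also inhibits that paralog and A doesn't, I could get this pattern even with both acting on-target in parental cells.

I'll first request drug-free phosphorylation rates on a separate substrate, per amount of enzyme. Full activity would let the slide stand.

If activity is low, I need both series profiled against likely backups, and ideally a healthier resistant allele. Then we'll plate parental cells and independent clones with B, a selective backup inhibitor, an unrelated drug, and a backup-sparing target inhibitor. A might fill that last role. I'll calculate edited-to-parental EC50 ratios with intervals from replicate log ratios.

Hypersensitivity to the backup inhibitor, without any to the sparing or unrelated compounds, would suggest compensation. Since precedent is slim, I'd check that restoring full activity removes it. That still wouldn't validate B. For Friday, I'll mark A as provisionally supported and B as unresolved.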